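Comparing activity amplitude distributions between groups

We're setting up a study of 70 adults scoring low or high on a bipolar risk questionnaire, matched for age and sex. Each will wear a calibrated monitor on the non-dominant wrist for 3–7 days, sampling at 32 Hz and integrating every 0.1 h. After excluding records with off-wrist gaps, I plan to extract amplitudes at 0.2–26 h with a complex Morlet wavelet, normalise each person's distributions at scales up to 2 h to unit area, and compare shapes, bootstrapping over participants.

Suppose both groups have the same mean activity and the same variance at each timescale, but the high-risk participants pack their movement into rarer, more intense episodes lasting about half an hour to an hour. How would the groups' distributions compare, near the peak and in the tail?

Equal variance at a timescale essentially fixes the mean squared wavelet amplitude, but leaves its distribution over time free. Rarer, stronger episodes produce more quiet stretches with small coefficients and occasional very large ones. Episodes of 30–60 minutes span five to ten of your bins, so they are resolved, although the 0.2 h scale sits at the sampling limit and deserves little weight.

Could normalisation cancel the difference? Scaling to unit area removes the number of observations, putting three-day and seven-day records on the same footing while preserving shape. Longer records reach further into the tail, but do not systematically raise its density. You would lose the peak-height contrast only if you additionally rescaled each curve by its maximum.

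The groups might also differ in sleep, which adds near-zero amplitudes and would not cancel through age and sex matching or monitor calibration. An hour less sleep in the high-risk group would shift about 4% of the record out of that quiet state. This could blunt a subtle peak difference, but appreciably concentrating daytime movement should add hours of quiet, and the intense episodes would still populate the tail.

Under your assumptions, expect the high-risk distribution to have a taller, narrower peak closer to zero, less mass at intermediate amplitudes, and a heavier, longer right tail. The low-risk distribution should be broader around moderate amplitudes and fall away sooner, so the curves should cross twice. The contrast should be clear at roughly 1–2 h, with the tail easiest to see on a logarithmic density axis.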